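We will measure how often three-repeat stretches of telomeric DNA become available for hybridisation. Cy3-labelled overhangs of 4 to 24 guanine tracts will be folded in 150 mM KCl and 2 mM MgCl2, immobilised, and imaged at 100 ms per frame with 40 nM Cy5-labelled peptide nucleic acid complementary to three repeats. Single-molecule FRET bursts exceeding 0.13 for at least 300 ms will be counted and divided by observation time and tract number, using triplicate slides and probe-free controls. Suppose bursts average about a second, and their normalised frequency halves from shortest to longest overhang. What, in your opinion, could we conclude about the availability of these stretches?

Let's sketch what full binding would look like. Three repeats give us 18 base pairs of peptide nucleic acid with DNA, an exceptionally stable duplex. At room temperature we expect it to last many minutes or much longer, even with quadruplex refolding competing. We should see FRET step up and stay until a dye bleaches.

Our bursts last about a second. That fits pairing over roughly one repeat, at an exposed tract or loop, followed by release before the probe invades further. Such contacts would pass both our thresholds, and probe-free controls cannot reveal them. They would need to be a large share of events to distort a twofold trend, and these lifetimes suggest they are most of them.

Could we instead be watching stable binding cut short by Cy5 bleaching or blinking? That would require rather poor dye performance, and we can check whether burst duration changes with laser power. Repeated blinks would not count arrivals either.

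So we could conclude that detectable brief contacts per tract halve with length, but not that three-repeat stretches become half as available. We are most likely counting partial pairing, while any full hybrids occupy sites and disrupt folding. We should test the probe on an unfolded three-repeat target and a single-repeat target, expecting persistent binding and short bursts respectively. Then we can measure three-repeat availability from the waiting time to the first persistent binding event, recording from probe addition with low-power, intermittent illumination.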